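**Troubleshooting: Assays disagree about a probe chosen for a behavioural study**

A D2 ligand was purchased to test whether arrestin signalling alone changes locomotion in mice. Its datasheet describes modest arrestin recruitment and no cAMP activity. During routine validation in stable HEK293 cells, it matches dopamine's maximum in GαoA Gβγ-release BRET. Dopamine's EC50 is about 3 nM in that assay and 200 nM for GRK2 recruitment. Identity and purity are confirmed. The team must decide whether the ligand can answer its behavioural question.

Treat the ligand as a possible weak, unbiased agonist, and quantify its bias before dosing animals. A full GαoA curve is expected here. Spare receptors let very weak agonists saturate this sensor, including ones that appear inactive in cAMP assays. Comparing maxima could therefore label the same ligand arrestin-biased or G protein-biased, depending on the assays chosen.

1. **Confirm the amplification.** Dopamine's roughly seventyfold potency shift predicts plateaus of 95-100% even for weak agonists. Experience differs between laboratories, so check with aripiprazole. If it matches dopamine, GαoA maxima cannot rank efficacy.

2. **Collect complete curves.** Test up to about 10 µM and leave the fitted maxima free. Expect a weak ligand's EC50 to move less between assays than dopamine's.

3. **Measure efficacy with less amplification.** Use Gαi1 activation or arrestin recruitment. Match read times, since binding kinetics can resemble bias, and control GRK2, since overexpression increases recruitment.

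4. **Fit each pathway globally.** Use the operational model:

   Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

   Here A is concentration, τ is efficacy and KA is the functional dissociation constant. All agonists share the system maximum Em and slope n.

5. **Normalise to dopamine.** Subtract its log(τ/KA) from the ligand's in each pathway, then test whether those differences differ significantly. An undetectable response leaves bias unquantified, so the blank cAMP result cannot establish selectivity.

6. **Check both G proteins.** Bias relative to GαoA may be absent relative to Gαi1.

Without a significant arrestin preference, choose another probe or reframe the study around partial agonism. Even with one, this ligand activates a G protein, so it cannot by itself attribute behaviour to arrestin alone. Lower expression, earlier reads or native tissue may yield partial responses, so repeat the dopamine and aripiprazole checks in the preparation closest to your study.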